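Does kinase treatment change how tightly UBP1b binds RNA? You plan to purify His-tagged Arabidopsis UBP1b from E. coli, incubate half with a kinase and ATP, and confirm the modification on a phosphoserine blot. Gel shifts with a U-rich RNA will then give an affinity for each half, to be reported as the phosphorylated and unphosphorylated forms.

**Likely fault:** Both halves may carry phosphate. Although it has no kinase domain, UBP1b can leave E. coli phosphorylated on serine, threonine and tyrosine. Equal affinities could therefore mislead you.

**Check:** Blot about 5 µg per lane for phosphoserine and phosphothreonine, with and without lambda phosphatase. Use 2000 units per 10 nmol of protein in 50 µL of buffer with 2 mM MnCl2, for 1 hour at 30 °C. Treat a known phosphoprotein alongside to verify the reagents.

Expect partial removal. By eye, UBP1b's lower band clears while its upper band only fades, and nobody has established that tyrosine is cleared.

**Action:** Always include a no-kinase sample from the same preparation, and credit only signal above it. If the untreated protein is blank, proceed with that control, since these antibodies miss some sites. If treatment clears the signal, remove the phosphatase and use treated protein for both halves. If signal persists, examine it by mass spectrometry or Phos-tag gel, and meanwhile report the affinities as "with and without kinase treatment".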